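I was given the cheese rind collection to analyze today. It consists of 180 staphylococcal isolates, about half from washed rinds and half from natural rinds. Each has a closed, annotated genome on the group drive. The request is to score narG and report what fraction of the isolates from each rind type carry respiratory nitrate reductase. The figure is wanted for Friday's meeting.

Can I let one gene stand for the enzyme? I would hesitate if I were counting short reads from a mixed community. A few dozen amino acids from some other protein can pass as the marker, and I would then need several required subunits to agree in abundance, taxonomy and trend.

These are closed genomes, though. I will be identifying whole genes in known isolates, so there are no anonymous fragments to build up a false background. Scoring narG is a reasonable way to do this job.

I will search each genome's predicted proteins with a NarG profile at its recommended cutoff, require an essentially full-length match, and exclude annotated pseudogenes as usual. Each isolate counts once, however many copies it has. Then I will divide positives by the number of isolates for each rind type and plot both proportions with confidence intervals, noting any near-identical clones. The caption will say that this is gene carriage among our cultured isolates, since the genomes do not measure nitrate reduction itself.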